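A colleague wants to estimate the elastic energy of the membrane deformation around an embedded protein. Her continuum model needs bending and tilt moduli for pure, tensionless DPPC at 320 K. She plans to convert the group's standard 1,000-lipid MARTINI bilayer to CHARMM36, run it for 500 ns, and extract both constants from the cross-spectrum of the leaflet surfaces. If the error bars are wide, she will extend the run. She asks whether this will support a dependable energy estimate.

The energy inherits any error in the moduli, and this box may supply too few points to determine them.

Leaflets gradually stop moving in concert around a wavevector qd. For this bilayer, qd is roughly 1.1 nm⁻¹ in MARTINI but 0.8 nm⁻¹ in CHARMM36, so the conversion shrinks the usable range. She should check the consequences before production.

1. Run a CHARMM36 pilot and calculate C(q) = Re⟨h₊(q)h₋(q)*⟩ from the two surfaces.

2. Fit L²q⁴C(q)/kT ≈ (1/κ + q²/κθ)[1 − (q/qd)⁴] over q < 0.9qd, leaving the bending modulus κ, tilt modulus κθ and qd free.

3. Count the distinct nonzero magnitudes (2π/L)√(i² + j²), for integers i and j, within that range. With a = 0.63 nm² per lipid, L = √(Na/2) is about 17.7 nm, giving 0.35, 0.50, 0.71 and 0.79 nm⁻¹. Only three lie under the expected cutoff near 0.74 nm⁻¹. Three parameters can match three points perfectly and still be wrong.

4. Repeat the fit across time blocks and cutoffs, and pass each pair of moduli through the continuum model to see how far the energy moves.

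If the pilot admits at least four magnitudes and the results are steady enough for her purpose, she should keep the box.

If there are enough magnitudes but the time blocks disagree, slow undulations could be responsible, and her proposed extension is worth trying.

If there are fewer than four, as is likely, extending the run will add none. She should then try about 1,800 lipids, roughly 24 nm across, and verify that the errors decrease. Several hundred nanoseconds at that size should give about 5–10% uncertainty in the moduli, with more sampling perhaps bringing it near 5%.

She should run the pilot now, reserve time for the larger box, and hold the energy calculation until the moduli are stable.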